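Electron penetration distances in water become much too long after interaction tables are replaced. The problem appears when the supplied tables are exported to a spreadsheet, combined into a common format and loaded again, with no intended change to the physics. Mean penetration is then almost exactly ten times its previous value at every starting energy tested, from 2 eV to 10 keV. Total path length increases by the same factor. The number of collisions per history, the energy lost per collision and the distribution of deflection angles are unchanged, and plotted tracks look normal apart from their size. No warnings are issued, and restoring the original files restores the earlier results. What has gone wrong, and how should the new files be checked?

The mean free paths have become ten times too long, almost certainly through a unit or scale error. A factor common to all processes cancels out of their relative probabilities and normalized distributions, so only distances change.

- Most likely, every cross section is ten times too small because a header multiplier changed during merging. For example, values expressed in units of 1e-16 cm² may now be read in units of 1e-17 cm². Restore the multiplier.
- If the tables hold mean free paths or their inverses, suspect ångströms being read as nanometres, or millimetres and centimetres being confused, and convert to the loader's units. That mistake in an area would give a factor of 100.
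- If the files include density, check that it is 1 g/cm³, or 3.34e22 molecules per cm³.

To separate these, print the loaded cross section, density and mean free path at 100 eV with both sets of files, and find the first quantity that differs. Then compare that row in a text editor. Changed numbers implicate the spreadsheet, while identical numbers implicate the header or loader.

Fix the conversion, ideally in a script, and use the originals meanwhile. Accept the new files when loaded values match to rounding for every process and energy, and a rerun reproduces the earlier penetration. Compare absolute values, because normalized plots hide this error.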